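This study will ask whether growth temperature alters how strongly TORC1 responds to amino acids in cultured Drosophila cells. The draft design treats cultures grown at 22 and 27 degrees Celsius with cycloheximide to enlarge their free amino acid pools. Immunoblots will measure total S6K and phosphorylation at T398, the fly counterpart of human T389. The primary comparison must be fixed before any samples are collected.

The primary comparison should use direct amino acid add-back, with cycloheximide omitted. Blocking translation halts the resupply of all short-lived proteins, so a difference between temperatures could reflect inhibitor turnover as well as nutrient sensing. In human cells, the drug can quickly deplete overexpressed tagged NPRL2, a component of the inhibitory GATOR1 complex, although that loss has not been shown to activate the pathway. For native fly Nprl2 this is only a risk, which omitting the drug avoids.

At each temperature, paired cultures will be deprived of amino acids for 50 minutes. One will then receive amino acids for 10 minutes, while its partner receives fresh starvation medium. These timings are a starting point and will be piloted in the fly cells.

For every sample, we will divide phospho-T398 by total S6K. The response will be the refed ratio minus the starved ratio, calculated within each independent replicate. We will compare that response between temperatures and report it as recovery from starvation, making no claim about activation above fed levels.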